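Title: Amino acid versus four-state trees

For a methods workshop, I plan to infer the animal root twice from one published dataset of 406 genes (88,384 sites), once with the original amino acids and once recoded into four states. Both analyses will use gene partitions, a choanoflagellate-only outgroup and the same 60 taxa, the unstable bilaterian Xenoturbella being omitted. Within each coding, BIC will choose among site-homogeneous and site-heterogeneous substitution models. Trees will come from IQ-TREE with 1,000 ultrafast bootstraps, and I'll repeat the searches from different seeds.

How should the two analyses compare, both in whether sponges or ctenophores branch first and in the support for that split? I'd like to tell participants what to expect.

The animal root depends on a short, ancient branch surrounded by long ones, especially those leading to ctenophores and the outgroup. Models that overlook the restricted amino acid preferences of individual sites underestimate convergence and can draw those long branches together. BIC will probably favour site-heterogeneous models for many genes, reducing that attraction. However, partitions averaging only about 220 sites offer limited information for fitting rich mixtures, so some of the usual ctenophore-first signal is likely to remain.

Recoding removes exchanges within groups of similar amino acids, where much saturation and compositional bias lie. It also removes real information. Both effects can be large relative to the narrow likelihood difference between the two roots, so a changed topology or lower support would not by itself prove that an artefact had been corrected. The recoded candidates must include actual four-state profile mixtures, since otherwise the comparison changes model class as well as coding.

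Omitting Xenoturbella could in principle affect the root, but it would have to alter the inferred ancestral states several nodes away. One bilaterian among many has little such leverage compared with the sponges, ctenophores and outgroup. It is also absent from both analyses, so its omission is an unlikely source of disagreement. The choanoflagellate-only outgroup already reduces the pull of distant relatives.

Participants should expect support to shift towards sponges on recoding. The likeliest outcome is ctenophores first with amino acids, with less than the near-maximal support typical of homogeneous models, and sponges first with four states and mixture models, at weak to moderate support. The direction of that shift is more predictable than an outright reversal or the exact values, and ultrafast bootstrap support below about 95 should be presented as unresolved. Agreement across seeds will show that the searches are stable, while the contrast between codings will show how much the root depends on analytical assumptions.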